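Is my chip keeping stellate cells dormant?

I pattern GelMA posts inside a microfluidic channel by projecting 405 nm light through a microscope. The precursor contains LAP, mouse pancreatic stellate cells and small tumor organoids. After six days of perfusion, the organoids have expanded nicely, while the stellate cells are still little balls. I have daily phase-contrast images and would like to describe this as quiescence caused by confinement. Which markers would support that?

**Best answer:** Your stellate cells were in contact with LAP while the light was on. That pairing can kill them at supposedly mild doses, probably through radicals. Organoids can grow despite the same exposure, so they offer little reassurance. Run a live/dead stain before choosing markers, since dying cells are round too.

For your next chip, put the stellate cells in medium with 5 mM N-acetylcysteine (from a pH 7 stock) for their last two hours at 37 °C. Rinse three times with PBS, harvest, combine with the organoids and precursor, and pattern without delay. The organoids need no pretreatment. Keep the antioxidant out of the precursor, where it could stop the posts from setting properly.

Measure irradiance at the stage, because an objective concentrates light. Multiply mW/cm² by seconds to get mJ/cm², and use the smallest dose and LAP concentration that make sufficiently stiff posts.

You should see better, though incomplete, survival and branching within a week. The benefit is not established under perfusion, so stain chips made with and without pretreatment.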